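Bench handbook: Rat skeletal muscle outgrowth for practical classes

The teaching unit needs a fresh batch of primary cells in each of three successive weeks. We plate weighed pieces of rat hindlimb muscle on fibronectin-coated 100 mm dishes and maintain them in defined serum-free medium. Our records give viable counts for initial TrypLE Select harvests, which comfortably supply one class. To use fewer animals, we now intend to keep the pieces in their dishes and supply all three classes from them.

Renew the fibronectin whenever harvested dishes go back into culture. Simply feeding them assumes that the surface survives digestion, but brief TrypLE exposure can leave it poorly adhesive, probably by removing the coating. Defined medium may not make up the loss, so later batches can fail although cells are still emerging.

1. Take off the medium and rinse with saline lacking calcium and magnesium. This weakens the attachments that depend on those ions.
2. Incubate in 1× TrypLE Select at 37°C until the outgrowth comes free, up to around seven or eight minutes. Further exposure is unnecessary once the cells have lifted.
3. Dilute the suspension, collect it and count viable cells. This count is the baseline for judging later batches.
4. Rinse the dish gently, so that the enzyme is removed and the muscle stays anchored. Rinsing does nothing to restore adhesion.
5. Add about 5 mL of 10 µg/mL fibronectin in saline over the dish and tissue, and hold at 37°C for 30 minutes. This step matters most, because neither leftover coating nor matrix deposited by cells can be relied upon. Adding 10 µg/mL fibronectin to the next feed is an alternative.
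6. Replace the solution with complete serum-free medium and return the dish to the incubator, since saline cannot sustain the tissue.
7. Inspect over the next few days for cells spreading outward. If you find clumps beside the muscle and clear plastic elsewhere, suspect the surface before discarding the tissue as exhausted.
8. Repeat near confluence. Let the microscope set the date, because rat muscle may not follow a weekly schedule.

This precaution comes from sparse observations of heart explants and needs testing for skeletal muscle in our incubators. Before promising cells to later classes, share tissue from several rats by mass among feeding alone, recoating and supplemented medium. Base the timetable on viable cells per milligram and the ratio of second to first harvest. Until then, treat only the first batch as assured.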